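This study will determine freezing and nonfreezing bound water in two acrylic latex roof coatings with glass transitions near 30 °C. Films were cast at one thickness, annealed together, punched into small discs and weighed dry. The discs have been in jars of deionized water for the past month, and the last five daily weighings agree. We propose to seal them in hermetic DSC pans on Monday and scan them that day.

Prompt scanning understates bound water when a dry film first meets water in the pan, which is why such films need about a week of immersion. These discs have been submerged for a month and their masses are steady, so Monday's scans will proceed as proposed.

After heating, cooling and reheating, we will convert the next cooling scan's peaks to water masses using a stated crystallization enthalpy. Total water less free water will give bound water, and deducting the colder peak's water will give the nonfreezing portion, each expressed per gram of dry polymer.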